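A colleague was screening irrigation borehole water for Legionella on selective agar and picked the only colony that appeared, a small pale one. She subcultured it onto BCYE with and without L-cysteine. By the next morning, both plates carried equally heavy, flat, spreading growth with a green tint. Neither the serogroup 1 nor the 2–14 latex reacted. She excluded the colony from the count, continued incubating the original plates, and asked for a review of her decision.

Heavy overnight growth on both media is the deciding detail. Legionella normally takes several days to form colonies even with cysteine, whereas this organism thrived within a day and did just as well without it. Its spreading, green-tinted growth suggests a pseudomonad and bears no resemblance to compact, ground-glass Legionella colonies.

There is a situation in which growth without cysteine and negative latex results should not end the inquiry. Some environmental L. pneumophila give both results, but their colonies look typical, and their growth without cysteine is slower and sparser than on complete BCYE. An isolate like that should remain presumptive until mip qPCR or MALDI-MS identifies it. Her isolate has neither the appearance nor the weakened growth, so there is no reason to send it for those tests.

Her decision stands. She should record the colony as non-Legionella and read the original plates through the full incubation period, confirming any new suspect colonies as usual. If none appear and the controls are satisfactory, she can report Legionella as not detected.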